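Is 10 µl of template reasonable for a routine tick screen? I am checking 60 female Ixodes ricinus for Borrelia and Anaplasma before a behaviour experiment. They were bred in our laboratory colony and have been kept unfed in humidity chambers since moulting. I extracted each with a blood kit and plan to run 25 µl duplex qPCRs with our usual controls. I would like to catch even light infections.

Yes, go ahead with 10 µl. The reason to drop to 2 µl arises with ticks removed from hosts, whose extracts can knock out a target completely even when the tick looks flat. Yours are unfed, laboratory-bred females, and such ticks generally amplify normally at 10 µl. Reducing the volume would only sacrifice sensitivity to light infections. Experience varies between labs, so confirm that your usual spiked positive control comes up for both targets. Then run the plates with extraction blanks and no-template wells, and read the negatives as you normally would.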